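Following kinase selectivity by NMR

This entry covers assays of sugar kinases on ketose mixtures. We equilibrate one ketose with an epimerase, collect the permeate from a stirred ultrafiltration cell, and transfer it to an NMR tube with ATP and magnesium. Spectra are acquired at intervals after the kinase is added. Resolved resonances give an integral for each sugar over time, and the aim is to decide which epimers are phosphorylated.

A fading resonance does not show that the kinase acts on that sugar. Epimerase reaching the tube would convert it into the accepted epimer as that is used up. Assignments therefore rest on identified phosphates and on reactions verified to lack epimerase activity.

1. Dose kinase-free permeate with fresh starting ketose and record spectra for the entire assay period. Drift back towards the equilibrium epimer ratio reveals interconversion. Undosed permeate is already equilibrated and cannot show it. Do this whatever the membrane rating. Carryover has been inferred in one sugar-nucleotide system, and its frequency elsewhere is unknown.

2. Clear any activity by a different procedure, such as capturing a tagged epimerase on resin, then recheck both activity and sugar recovery. Small residues matter: below saturation, the half-life for indirect loss can be as short as 0.69/((kcat/Km) × [epimerase]). In a separate tube, add epimerase deliberately, since accelerated loss suggests an indirect route.

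3. Begin acquiring early and identify every sugar phosphate. Two declining sugars with one product suggest interconversion, as does continued product growth after the apparent substrate is spent. Exclude overlapping signals, and avoid counting anomers as separate products.

4. Assay the starting ketose with no exposure to epimerase, and the other epimer after purification. This ties each product to its source.

5. Compare ketose consumption with sugar phosphate and ADP formation, using a tube without kinase as the reference. This stops degradation from being scored as turnover.

6. Record acceptance when loss and product agree, the permeate is inactive, and neither the buffer nor the kinase preparation interconverts the sugars. If phosphorylation occurs but interconversion cannot be excluded, record "at least one epimer accepted". Calculate no selectivity ratio from those integrals, because they may reflect the epimerase's rate.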